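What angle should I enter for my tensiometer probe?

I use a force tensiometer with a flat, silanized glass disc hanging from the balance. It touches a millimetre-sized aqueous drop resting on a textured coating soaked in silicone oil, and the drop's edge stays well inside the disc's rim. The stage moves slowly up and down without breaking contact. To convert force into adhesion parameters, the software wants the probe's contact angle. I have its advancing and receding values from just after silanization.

Add a side camera and measure the probe's angle and contact radius at every height. Oil can climb the drop and form a pinning ridge on the disc, even though the disc is hydrophobic. The drop then slides almost entirely on the coating, while the probe end responds by tilting its meniscus. Expect a continuously changing angle with no plateaus, covering perhaps twice the original range, so neither stored value will serve. The size is uncertain for other coatings, so compare a sessile drop's angle range on the disc before and after oil exposure.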